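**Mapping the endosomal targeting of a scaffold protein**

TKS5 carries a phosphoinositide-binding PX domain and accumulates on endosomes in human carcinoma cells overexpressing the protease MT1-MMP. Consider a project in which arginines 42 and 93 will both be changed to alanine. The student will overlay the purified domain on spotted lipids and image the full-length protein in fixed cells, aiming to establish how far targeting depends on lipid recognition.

A mutant's customary label is a hypothesis about what it has lost. This "lipid-binding" mutant has lost two things. Changing residue 42 abolishes binding to spotted lipids while preserving MT1-MMP association and most targeting. Changing residue 93 leaves lipid binding largely intact but abolishes association and targeting. The combined mutant therefore exaggerates the apparent role of lipid.

The sound design carries wild type, both single mutants and the double through three assays: lipid overlay, co-immunoprecipitation with MT1-MMP, and intensity measurement in segmented endosomes at matched expression. Overlays are qualitative, so the separation may be less clean on bilayers.

Each input is then disturbed with TKS5 left intact. Deplete PI3P with 6 µM SAR405 for 15 minutes, alongside vehicle. Separately, test MT1-MMP without its cytosolic tail in cells lacking the endogenous protease, which otherwise makes a complete requirement look slight.

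When single mutants, depletion and tail deletion agree, conclude that both lipid and partner contribute, and confine that claim to overexpressing cells, since the lipid's share at endogenous levels is not established.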